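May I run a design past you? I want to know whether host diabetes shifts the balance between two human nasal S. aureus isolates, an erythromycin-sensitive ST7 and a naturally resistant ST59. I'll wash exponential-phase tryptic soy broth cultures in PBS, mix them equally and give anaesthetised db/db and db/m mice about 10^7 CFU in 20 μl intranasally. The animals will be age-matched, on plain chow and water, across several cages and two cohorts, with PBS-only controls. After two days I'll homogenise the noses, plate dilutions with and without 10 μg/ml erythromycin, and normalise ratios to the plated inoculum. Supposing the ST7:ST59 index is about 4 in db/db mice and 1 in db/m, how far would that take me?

Let's start with the size of the effect. An index of 4 takes us from 50:50 to 80:20, equivalent to two extra doublings in 48 hours, or a similar difference in clearance. Most of the inoculum will be lost, but if we recover roughly thousands to hundreds of thousands of CFU per nose, we have plenty to count. Getting ST7 by subtraction also works well here: 200 colonies without drug against 40 with it is easily distinguished from 200 against 100.

Could the resistance marker decide the result? A fixed fitness cost would act in both hosts, and a fixed plating deficit is largely corrected by the inoculum. To fake this result, about 60% of ST59 would have to lose resistance or fail on erythromycin specifically after living in db/db mice, since each missing colony gets scored as ST7. That is a lot for two days, when natural resistance is usually lost at well under a few percent per generation. We can check cheaply by patching and typing colonies from drug-free plates, but I wouldn't expect trouble.

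Resident flora could also inflate the drug-free count. They would need to outnumber our two strains by about 1.5 to 1 in db/db mice alone, which the PBS controls in each genotype and colony identification should reveal.

The real limit is the host comparison. Besides being hyperglycaemic, db/db mice are obese and lack normal leptin signalling, which affects immunity, and any of these could plausibly give a fourfold shift.

So we could conclude that the db/db nose favours this ST7 isolate over this ST59 isolate about fourfold during early colonisation. Absolute counts will help show whether ST7 gains or ST59 loses. Attributing it to diabetes itself needs glucose lowering or a second model, such as streptozotocin, and generalising to the lineages needs more isolates.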